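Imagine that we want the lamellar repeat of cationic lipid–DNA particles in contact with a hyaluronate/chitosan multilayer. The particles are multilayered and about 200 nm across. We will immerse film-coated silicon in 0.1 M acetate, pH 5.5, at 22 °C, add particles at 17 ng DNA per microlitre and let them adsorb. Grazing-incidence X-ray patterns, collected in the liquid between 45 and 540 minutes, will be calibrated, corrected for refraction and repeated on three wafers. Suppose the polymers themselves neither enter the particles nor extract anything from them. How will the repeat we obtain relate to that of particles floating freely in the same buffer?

We expect essentially the same repeat as in free particles, since the spacing is set by bilayer thickness and the hydrated DNA between bilayers. We might wonder whether adsorption compresses the stack, but that would require removing water against strong hydration forces. Here the particles remain immersed on a soft, swollen film, with no drying or applied load. Adhesion may flatten their outline or disturb the nearest layers, but a 200 nm particle spans roughly 30 repeats, and the peak comes mainly from its interior. With the buffer and composition unchanged, we should therefore obtain the free-particle spacing within experimental error, typically around 6–7 nm, throughout the measurement.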